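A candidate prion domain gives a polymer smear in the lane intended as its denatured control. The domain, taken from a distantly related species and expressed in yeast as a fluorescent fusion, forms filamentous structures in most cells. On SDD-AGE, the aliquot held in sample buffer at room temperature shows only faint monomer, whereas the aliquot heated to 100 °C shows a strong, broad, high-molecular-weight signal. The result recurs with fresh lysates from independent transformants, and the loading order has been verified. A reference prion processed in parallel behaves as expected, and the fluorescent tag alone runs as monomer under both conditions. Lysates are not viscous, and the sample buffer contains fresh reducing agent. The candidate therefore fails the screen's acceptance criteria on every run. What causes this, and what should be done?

Most likely, the domain forms heat-resistant amyloid. Some amyloids enter the gel only after boiling, probably because heat breaks very large assemblies into pieces that migrate without fully dissolving them. At room temperature, only the small soluble pool is visible. The screen assumes that all prions melt in hot SDS, so this is probably a false negative. Your reference prion shows that the heating works, so score the candidate as a provisional positive.

Two other causes are worth checking. Yeast proteases can remain active in unheated SDS and destroy a susceptible fusion, which extra inhibitors and a shorter incubation should reduce. Heating can also create aggregates, although that alone would not explain the nearly empty unheated lane.

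1. Find the missing protein first. Blot the gel with its wells intact, and examine the unheated SDS sample by fluorescence microscopy. Signal in the wells or surviving filaments indicates resistant assemblies that existed before heating. Check the clearing pellet too, and limit that spin to about 500 g for two minutes.

2. Fragment without heat. Sonicate lysate on ice for three five-second pulses, then add sample buffer at room temperature. A smear appearing now strongly supports the size explanation.

3. Run a temperature series, with ten minutes each at 25, 42, 60, 80 and 100 °C, plus a 30-minute boil. Fragmentation should produce a smear without consuming monomer, whereas heat-induced aggregation should deplete it. Adopt the mildest treatment that gives good gel entry for this construct.

4. Make a chemically denatured control. Pellet the aggregates at 100,000 g for 30 minutes, treat with 90% formic acid for 30 minutes in a hood, dry, and dissolve in sample buffer. Expect strong monomer and loss of the smear. The fallback is 6 M guanidine thiocyanate, removed before adding SDS to avoid precipitation.

Amend the criteria to accept a smear in either the unheated or the boiled lane, without requiring collapse to monomer. Keep both lanes for every construct, since boiling erases heat-sensitive amyloids and a longer version of the same domain can behave differently. If gel entry remains poor, use a cellulose acetate filter trap. Detergent resistance alone does not prove amyloid, so check that the filaments stain with thioflavin T. Follow up with a heritability assay, such as a Sup35C fusion, before calling it a prion.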